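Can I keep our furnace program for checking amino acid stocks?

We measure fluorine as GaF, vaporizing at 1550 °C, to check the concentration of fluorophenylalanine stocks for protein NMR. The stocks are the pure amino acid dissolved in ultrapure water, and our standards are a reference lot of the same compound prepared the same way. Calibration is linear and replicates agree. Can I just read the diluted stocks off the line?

Running hot with simple aqueous calibration goes wrong when samples contain calcium or phosphate. Extra heat lets calcium depress the GaF signal and increases phosphate's spectral overlap, so those samples call for about 1300 °C.

Your stocks contain neither, and your standards are the same compound in the same solvent. Whatever happens in the furnace happens equally to both. Keep your program, stay within the linear range, correct for the blank and read the concentrations off the line, allowing for dilution.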